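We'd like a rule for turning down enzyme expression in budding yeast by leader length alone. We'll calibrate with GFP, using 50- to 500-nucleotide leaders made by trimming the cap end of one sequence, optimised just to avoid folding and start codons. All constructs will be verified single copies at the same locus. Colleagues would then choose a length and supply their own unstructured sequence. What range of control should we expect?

Copy-number variation would be most people's first concern, but your verified single integrations dispose of it.

The difficulty lies in drawing a general rule from fragments of one specially selected object. Selection brings unrequested traits with it, and the bigger the fragment, the more of them it contains. The calibration then credits size with their effects, and fails on material that lacks them.

In your case, discouraging base pairs can load the parent with short C-rich motifs that reportedly inhibit initiation in yeast. Each step up in length would add more, and each also begins with a new sequence where the ribosome is recruited. You might see an attractive range, perhaps approaching tenfold, with much of it probably due to those two features. Their shares are unresolved. A colleague whose long leader lacked them could get far more enzyme than your rule promised.

For length itself, budget on only about twofold between 50 and 500 nucleotides. That figure comes from a single reporter in normal growth, so treat it as a guide. To obtain your own, build the calibration with the C-rich motifs excluded, including across junctions, and insert the extra sequence between a shared first 45 nucleotides and a shared start codon context. Confirm transcript starts and divide protein by mRNA. Test an independently designed leader of at least one length, which should give similar output, and require your colleagues to use the same ends and motif exclusions.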